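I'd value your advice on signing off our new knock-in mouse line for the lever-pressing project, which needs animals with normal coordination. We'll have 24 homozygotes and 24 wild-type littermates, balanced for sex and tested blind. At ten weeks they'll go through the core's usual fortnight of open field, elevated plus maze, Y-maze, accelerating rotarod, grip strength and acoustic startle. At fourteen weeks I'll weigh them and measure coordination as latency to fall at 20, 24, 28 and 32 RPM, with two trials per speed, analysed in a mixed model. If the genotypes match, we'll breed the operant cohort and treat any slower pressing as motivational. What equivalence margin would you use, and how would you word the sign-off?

With 24 mice per genotype, the 90% confidence interval on the difference will extend about half a between-animal standard deviation each way. If that deviation is around a quarter of mean latency, you get roughly ±12%, so 20% is about the tightest margin you could reasonably hope to meet. Littermates, sex balance and blinding cover the usual biases, and your weights will show whether body size complicates the comparison.

My main concern is that the mice you certify will have had practice that the operant cohort may lack. By fourteen weeks they will already have trained on the accelerating rotarod, and that skill can persist for weeks. Homozygotes with a mild deficit could have caught up, particularly if many trials reach the cutoff. Equal handling of the genotypes does not remove this risk, because practice can help the poorer group more. I can't say that it will happen, but such a deficit could reappear on an unfamiliar lever and look like low motivation. Fatigue or stress from the battery is much less plausible after two weeks' rest.

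Staying on a rod also leaves forelimb speed and dexterity largely untested, even alongside normal grip strength, so a match cannot establish that slower pressing is motivational.

I would fix the margin at ±20% of the wild-type mean and require the 90% interval to fall within it both for the fourteen-week average across speeds and for the first ten-week rotarod session, which you will already have. If both pass, write: "Homozygotes were equivalent to wild-type littermates within 20% on rotarod latency, at first exposure and after practice. The line is approved for operant testing. Gross incoordination is unlikely to explain slower pressing, but attributing it to motivation requires evidence from the operant task itself."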